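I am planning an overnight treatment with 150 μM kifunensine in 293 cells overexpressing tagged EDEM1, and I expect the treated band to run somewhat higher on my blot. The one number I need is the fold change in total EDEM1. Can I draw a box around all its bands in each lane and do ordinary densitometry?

Yes. After long, high-dose kifunensine treatment, overexpressed EDEM1 can show a shift that N-glycan mannose does not fully explain, so a PNGase F digest is needed when a conclusion depends on why the band moved. Your question concerns only the total amount, and every form counts toward that wherever it runs.

Use an unsaturated exposure, include all EDEM1 forms in each box, subtract background and normalise to loading. Then divide the treated value by the vehicle value for each replicate. Skip the digest and report that fold change.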